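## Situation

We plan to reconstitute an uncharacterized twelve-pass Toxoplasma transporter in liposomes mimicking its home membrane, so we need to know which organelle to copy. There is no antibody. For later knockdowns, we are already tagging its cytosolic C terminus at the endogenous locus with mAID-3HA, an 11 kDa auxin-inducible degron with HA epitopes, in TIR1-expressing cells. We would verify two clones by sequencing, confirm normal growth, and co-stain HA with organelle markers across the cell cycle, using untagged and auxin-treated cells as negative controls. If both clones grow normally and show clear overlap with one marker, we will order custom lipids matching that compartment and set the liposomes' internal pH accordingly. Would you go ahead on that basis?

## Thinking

The lipid order depends on the tagged protein living where the native one does, so I need to ask how I could get a convincing overlap with the wrong compartment.

Overexpression is unlikely at the endogenous locus. Spurious HA staining would show up in the untagged and auxin-treated cells, and two sequenced clones make a cloning accident improbable. Following the cell cycle should stop me mistaking a passing stage of delivery for the destination. I can drop all of those.

That leaves the tag, which both clones share. Multipass transporters often carry sorting signals in their cytosolic tails, and I am attaching 11 kDa to one of those tails. If that hinders adaptor binding or slows folding, the protein could collect in the ER, Golgi or an endosomal compartment. It would overlap cleanly with one marker, do so in both clones and probably vanish with auxin. Every planned check would pass.

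Would normal growth rule that out? Only if growth required most of this protein to be correctly placed. I don't know that it is needed in culture at all. Even if auxin later kills the parasites, a small, correctly delivered fraction could be sustaining them while the visible majority sits elsewhere. The line could therefore serve perfectly well for knockdowns and still give me the wrong address.

I think the location is more likely right than wrong, but misrouting is a real risk, and nothing downstream would expose it. I would simply be assaying an unknown transporter in the wrong lipids at the wrong pH. A second line costs some weeks, and it should both omit the degron and free the tail, since even a short tag can mask a terminal signal.

So I will continue with the degron line but hold the order until I have localized an endogenous version carrying one small epitope at the N terminus, or in a poorly conserved loop if an N-terminal targeting signal is predicted. If the two agree, I will order the lipids. Otherwise, I will treat the compartment as unassigned.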